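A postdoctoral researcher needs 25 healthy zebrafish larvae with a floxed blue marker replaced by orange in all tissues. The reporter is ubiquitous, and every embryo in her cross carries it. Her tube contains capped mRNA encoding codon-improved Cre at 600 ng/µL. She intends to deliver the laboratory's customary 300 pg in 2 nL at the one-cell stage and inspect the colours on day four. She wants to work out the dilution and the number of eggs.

The usual approach is to inject a few hundred picograms or less. Its flaw appears when an mRNA dose is borrowed for TAT-Cre protein, which needs about 1 ng. We can see the likely reason by considering how an orange larva arises.

Switching requires enough active Cre in the early cells. Let P be the amount of enzyme, M the amount of message, k the translation rate and d the enzyme's decay rate. Then dP/dt = kM − dP. With protein alone, M is zero, so the initial supply can only dwindle.

Her tube contains mRNA, so kM is positive and enzyme keeps being made while the message lasts. The shortage does not arise, and her customary 300 pg is appropriate.

Concentration is dose divided by volume, so 300 pg ÷ 2 nL = 150 ng/µL, a fourfold dilution in RNase-free water. Yield is the healthy fraction times the fully converted fraction, roughly one half here. She therefore needs about 25 ÷ 0.5 = 50 eggs, plus spares and sibling controls, and should keep healthy, evenly orange larvae with no blue.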